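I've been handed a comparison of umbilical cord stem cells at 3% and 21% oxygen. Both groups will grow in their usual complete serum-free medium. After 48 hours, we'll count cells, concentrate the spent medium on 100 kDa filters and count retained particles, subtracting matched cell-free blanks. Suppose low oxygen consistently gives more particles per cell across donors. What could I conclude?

Particles from the medium itself are the standard worry, and the blanks account for those.

The membrane makes me pause, since it traps proteins together with vesicles. When serum is depleted that way, the filtrate can be too poor to sustain normal stem cell growth despite good viability, and PEG precipitation is the better starting point. In that case I might be studying oxygen responses in deprived cells.

But deprivation requires cells to be fed the filtrate. Ours receive complete medium, which meets the membrane only after the culture has ended.

I'll concentrate as planned. Given that result, I'd report that low oxygen increases the net accumulation of particles per cell over 48 hours in this medium.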